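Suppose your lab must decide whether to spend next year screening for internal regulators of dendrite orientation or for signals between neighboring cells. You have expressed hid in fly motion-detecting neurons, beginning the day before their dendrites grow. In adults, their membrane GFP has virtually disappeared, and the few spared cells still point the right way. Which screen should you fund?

Those images arise after Hid accumulates, cells die and debris clears, which can take days. Half the membrane signal might survive two days of expression, so neighbors could still have guided orientation. That figure is tentative, so measure before spending.

Throughout growth, divide mean GFP by mean neuropil counterstain in matched regions. Divide the ablated average by the same-age control average to get the fraction remaining. Repeat with an earlier driver, however similar the adults look. Judge orientation using whichever leaves least while preserving the tissue, and claim independence only for stages when neighbors were largely gone.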